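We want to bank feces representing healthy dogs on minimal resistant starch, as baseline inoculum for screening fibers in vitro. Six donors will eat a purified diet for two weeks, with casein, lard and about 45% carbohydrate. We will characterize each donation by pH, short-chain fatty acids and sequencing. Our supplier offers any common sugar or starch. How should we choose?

Your baseline will be shaped by whatever you feed in place of the omitted ingredient. If that makes the donors unwell, everything measured against it inherits the abnormality.

Dextrose looks cleanest, but at 45% it can cause diarrhea in dogs, probably by holding water in the bowel. You could bank a disturbed microbiota and mistake its high pH and low fatty acids for the normal result of withholding resistant starch. On tolerated foods, even a fourfold reduction may barely alter total fatty acids or microbiota.

Choose a digestible starch, such as a pregelatinized one. That option is unproven, and reports on sugar diets conflict, so check tolerance in a pilot. Score stools from 1 (liquid) to 5 (hard) before collecting, and bank and compare material only from diets that keep dogs at 3.5–4 with stable intake and weight.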